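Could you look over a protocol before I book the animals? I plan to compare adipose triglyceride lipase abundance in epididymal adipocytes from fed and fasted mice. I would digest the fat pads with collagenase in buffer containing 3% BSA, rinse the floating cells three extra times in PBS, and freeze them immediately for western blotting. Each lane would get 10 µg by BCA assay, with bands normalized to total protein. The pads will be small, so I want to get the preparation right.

Take the BSA out of the digestion buffer, and keep it out of every wash. In collagenase-isolated human adipocytes, albumin can survive three extra PBS washes. The BCA assay counts it as sample, so the lane receives less cellular protein than intended. The total protein stain counts it too, so the lane can look normal while the normalized signal comes out low. With some antibodies, a false band also appears near 60 kDa, uncomfortably close to your lipase.

For mouse cells this is a risk rather than an established result, but your preparation is similar enough that you should assume carryover. Since the cells go straight to lysis, prepare them this way.

1. Make Krebs-Ringer-phosphate buffer, pH 7.4, with 0.05% collagenase I, 5 mM glucose and 50 µg/mL gentamicin, and no BSA.
2. Digest the pads at 37°C for 45–60 minutes, then filter at 250 µm.
3. Wash the cells three times in BSA-free DPBS containing the same glucose and gentamicin.
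4. On the first run, check yield and cell integrity before freezing. Yield appears unaffected by omitting BSA, but the evidence is thin. You can digest one spare pad each way, compare packed cell volume per gram, and look for broken cells and free oil.
5. Freeze the cells, then mix them 2:1 with 1% SDS containing protease and phosphatase inhibitors.
6. Heat at 95°C for 5 minutes and rock for 15 minutes at room temperature.
7. Centrifuge at 14,000 rcf for 10 minutes and collect the aqueous phase beneath the fat.
8. Load 10 µg and normalize to stain-free total protein imaged just after transfer.

Do that first run before committing your study animals. If the mouse cells tolerate it, isolate both the fed and fasted groups without BSA.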